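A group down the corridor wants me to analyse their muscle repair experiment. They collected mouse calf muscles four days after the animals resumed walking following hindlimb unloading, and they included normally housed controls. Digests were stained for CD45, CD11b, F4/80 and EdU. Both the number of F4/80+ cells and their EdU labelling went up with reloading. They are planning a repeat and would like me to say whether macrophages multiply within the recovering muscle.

I cannot yet tell which cells are labelled. Remodelling tissue draws in monocytes, which can become F4/80+ dendritic cells as well as macrophages, and CD11b stains both. In cold brown fat, transcripts suggest that dendritic cells do most of the cycling while macrophages accumulate beside them. That evidence is narrow, and macrophages do divide in other settings, so muscle needs its own test.

For the repeat, I will remove eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and look for CD11c+MHCII+ dendritic cells in what remains. CD209a with CD11b will mark the monocyte-derived subset. After a two-hour EdU pulse, I will obtain counts per muscle and labelled fractions for each population.

Multiplying each subset's share of the F4/80+ gate by its labelled fraction, then dividing by the sum of those products, will give its share of the signal. A small, rapidly cycling subset could supply most of it. I will back-gate the EdU+ events as a check, and accept macrophage proliferation if labelling rises in the macrophages themselves. For now, my summary will say "F4/80+ myeloid cells".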